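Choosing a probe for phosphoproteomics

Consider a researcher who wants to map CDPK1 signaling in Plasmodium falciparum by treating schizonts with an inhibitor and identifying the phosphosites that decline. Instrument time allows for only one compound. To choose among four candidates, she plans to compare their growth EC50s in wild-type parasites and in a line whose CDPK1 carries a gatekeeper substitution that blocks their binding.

The map will be only as good as the probe, and discarding every candidate that fails to show resistance may waste a useful one. A gatekeeper substitution can make purified CDPK1 over tenfold resistant while removing about half its activity. The parasites nevertheless multiply normally and remain equally or slightly more susceptible. The two lines thus differ in kinase output as well as drug binding.

The researcher should first compare phosphorylation of a separate substrate by equal amounts of the two enzymes, since autophosphorylation can mask a defect. She should then collect growth curves from wild type and two independent mutant clones, adding an unrelated drug. These controls reveal clonal and general differences in sensitivity. She should also measure CDPK1 inhibition in treated schizonts. Where a weakened mutant gives no protection, the candidates need testing against suspected backups, particularly PKG, whose substrates could otherwise be credited to CDPK1.

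A candidate showing strong, specific resistance gets the instrument time. Failing that, she should choose one that inhibits CDPK1 in cells and spares PKG, and treat the declining sites as candidates for genetic confirmation.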